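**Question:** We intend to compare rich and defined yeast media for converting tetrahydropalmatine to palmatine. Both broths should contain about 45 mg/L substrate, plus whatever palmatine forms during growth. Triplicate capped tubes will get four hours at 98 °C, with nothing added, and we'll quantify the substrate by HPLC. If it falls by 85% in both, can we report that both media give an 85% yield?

**Best answer:** Your assay watches entry into a pathway, while your claim is about arrival at the far end. Wherever later stages can lag or fail, the first gives too generous a score. Immunologists meet this when donors' B cells show a strong early signal to the cytokine IL-13, yet respond weakly the next day because a truncated receptor supports only the opening event.

Your opening event erases the tetrahydropalmatine signal, but palmatine needs a full four-electron oxidation. At four hours, equating consumption with production can overstate product three- to fivefold, probably because material collects in partly oxidized forms. Equal consumption wouldn't establish that the media are equivalent, either. Nor would a single early palmatine reading give the final yield, since much of the gap is often recoverable.

Measure palmatine directly, before heating and at 4, 12, 24, 36 and 48 hours, with the same headspace throughout. It can climb about fourfold between hours 4 and 36. Broths differ, giving net yields from roughly a third to 80%, so take each medium to its own plateau. Report plateau palmatine minus preheating palmatine, divided by starting substrate, all in molar units.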